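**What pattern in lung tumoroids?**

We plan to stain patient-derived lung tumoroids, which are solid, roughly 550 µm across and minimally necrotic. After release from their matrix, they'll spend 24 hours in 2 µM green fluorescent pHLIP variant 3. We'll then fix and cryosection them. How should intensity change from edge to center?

**Best answer**

You're giving a long soak to a probe that binds according to its surroundings. If binding lasts, a poorly supplied region can keep gaining signal until it overtakes the surface. In your tumoroids that region would be an acidic center, so anyone expecting an inward fade might dismiss real labeling as an artifact.

I suspect you'll see three zones. Large colorectal spheroids treated this way have a moderate nonspecific rim, a trough roughly 50-100 µm in, and a much brighter core, probably because acid-driven insertion keeps the peptide there. Your tumoroids may acidify differently.

To settle it, treat a matched batch with non-inserting K-pHLIP and profile 5 µm equatorial sections in 20 µm bins. Accept the center as acidic if the active peptide climbs beyond the trough and the control doesn't.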